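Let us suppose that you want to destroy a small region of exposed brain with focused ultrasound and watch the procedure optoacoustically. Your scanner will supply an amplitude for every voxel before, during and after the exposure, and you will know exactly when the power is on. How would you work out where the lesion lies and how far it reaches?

Light pulses make tissue emit sound, and warmer tissue emits more. Yet the core's signal climbs and then falls with the power still on, so chasing the biggest increase can land you beside it. We know this mainly from ex vivo mouse brain at 780 nanometres, and results differ between labs.

So average the signal in shells around the focus, fit exponential heating curves until switch-off, and find the outermost interrupted rise, counting plateaus too. Your estimate will be coarse and frequently too small. Check your own histology, and use the method if turns and lesions coincide.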